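How can a map of molecular contacts leave out a key contact? I have been reading about saturation-transfer NMR, which shows where a sugar chain touches a protein. A touching unit can give no signal because its spectral lines smear out, probably through switching between bound and free states. The map then favours units whose lines stay sharp. My note in the margin is that an event which must meet a second condition to be recorded will be undercounted.

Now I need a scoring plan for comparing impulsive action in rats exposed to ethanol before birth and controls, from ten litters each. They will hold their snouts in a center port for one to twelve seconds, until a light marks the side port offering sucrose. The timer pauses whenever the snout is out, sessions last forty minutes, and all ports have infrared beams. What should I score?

Early side-port entries come to mind, but they too carry a second condition. Breaking the hold is my contact, and finishing the trip is my sharp line. A rat that starts and turns back would be recorded as patient, and I could overlook an impairment. Unlike the smeared signal, though, my missing event remains countable, at the center beam.

I will therefore make incomplete responses a main outcome alongside completed ones. They are several times more frequent and can reveal differences that entries miss. A pre-cue withdrawal with a quick return and no side visit will be a premature initiation, and a pre-cue side entry will be a false alarm. I will divide each count by the rat's trials, omitting correction trials, and analyze holds below and above four seconds separately, since differences are likeliest at long waits.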